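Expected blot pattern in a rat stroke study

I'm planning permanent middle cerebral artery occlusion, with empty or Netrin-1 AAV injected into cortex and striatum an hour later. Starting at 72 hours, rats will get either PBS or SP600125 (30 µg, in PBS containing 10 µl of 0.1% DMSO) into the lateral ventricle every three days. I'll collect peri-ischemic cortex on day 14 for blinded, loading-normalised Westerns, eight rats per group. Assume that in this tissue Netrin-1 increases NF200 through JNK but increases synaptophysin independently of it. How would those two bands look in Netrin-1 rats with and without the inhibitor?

The inhibitor group receives DMSO while the comparison group receives only PBS, and enough DMSO can affect neurons. Here, though, 10 µl of a 0.1% solution contains just 0.01 µl of DMSO. Dispersed in a few hundred microlitres of rat cerebrospinal fluid, that is roughly 0.003%, far below the 0.1% routinely tolerated by cultured neurons. The fluid turns over several times a day, so four doses spaced three days apart will not accumulate. The solvent is too dilute to plausibly shift either band.

On your assumption, Netrin-1 rats given PBS will show stronger NF200 (about 200 kDa) and synaptophysin (about 38 kDa) bands than empty-vector rats given PBS. In Netrin-1 rats given SP600125, the NF200 band will be weaker, falling towards the empty-vector level to the extent that JNK is inhibited. The synaptophysin band will stay elevated, at about the same intensity as with Netrin-1 and PBS.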